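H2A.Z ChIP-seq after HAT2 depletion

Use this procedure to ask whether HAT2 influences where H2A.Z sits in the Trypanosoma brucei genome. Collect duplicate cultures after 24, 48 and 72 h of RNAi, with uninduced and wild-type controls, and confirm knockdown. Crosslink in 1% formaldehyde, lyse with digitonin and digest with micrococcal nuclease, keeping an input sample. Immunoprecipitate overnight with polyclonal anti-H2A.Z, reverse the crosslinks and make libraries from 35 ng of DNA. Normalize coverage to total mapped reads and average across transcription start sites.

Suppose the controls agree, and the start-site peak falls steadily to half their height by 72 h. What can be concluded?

Let's follow H2A.Z from the cell to the plot. Unincorporated protein brings no DNA with it, so we see only the chromatin-bound pool. That must survive digestion and enter the soluble extract. Could HAT2 loss make start-site chromatin harder to release? Its relative recovery would have to halve to explain the result. That is a large shift, and our inputs would reveal it.

Next we capture H2A.Z, take 35 ng of DNA and scale to total reads, discarding information about absolute yield. Could extra deposition elsewhere halve the peak while start sites keep all their H2A.Z? If they initially supply roughly a third to a half of the reads, the total would have to double, with material from elsewhere rising about 2.5 to 3 times. That is possible, but it takes much more bound H2A.Z. Loss from start sites, with or without relocation, is simpler. More importantly, extensive deposition elsewhere would itself change where H2A.Z sits, which is what we are asking about.

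With agreeing controls, confirmed knockdown and a progressive decline, we can conclude that HAT2 is needed to keep H2A.Z normally concentrated at start sites. We should report that their relative signal halves by 72 h. Claiming half as many molecules there would require spike-in calibration, and the experiment does not establish whether HAT2 acts directly, or on deposition rather than retention.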